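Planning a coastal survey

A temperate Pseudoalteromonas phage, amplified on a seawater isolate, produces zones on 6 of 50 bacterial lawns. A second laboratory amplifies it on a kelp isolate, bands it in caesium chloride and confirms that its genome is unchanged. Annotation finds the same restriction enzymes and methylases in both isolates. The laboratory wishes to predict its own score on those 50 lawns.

The second stock came out of a different bacterium. This alone can move spot-test coverage from roughly a tenth of a panel to over two thirds, or the reverse, although some stocks barely change. Sequence identity, purity and matching annotations leave room for differences in DNA methylation, the suspected but unproven explanation.

Base the prediction on other phages amplified on both isolates. Lacking those, give an interval spanning severalfold change. Then spot both stocks together at equal titre in triplicate, recording clear, turbid and absent zones, and report each range under its producer's name.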